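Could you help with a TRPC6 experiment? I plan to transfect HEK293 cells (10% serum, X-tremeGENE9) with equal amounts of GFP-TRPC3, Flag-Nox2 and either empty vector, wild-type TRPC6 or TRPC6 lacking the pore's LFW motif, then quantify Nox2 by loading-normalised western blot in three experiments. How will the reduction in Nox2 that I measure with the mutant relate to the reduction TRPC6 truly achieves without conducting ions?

Using a pore mutant assumes that the channels containing it are really silent. That deserves a thought here, because TRPC6 forms tetramers with TRPC3, whose pore is intact. However, all four subunits build one shared pore, and LFW-disrupted TRPC6 acts as a dominant negative, so TRPC3 is silenced in mixed channels instead of rescuing them. Some pure TRPC3 channels may remain, but your vector control has those too. To mistake conduction for a non-conducting effect, you would need the mutant to add appreciable current, and it should do the opposite.

Could that silencing of TRPC3 itself lower Nox2? It would matter if Nox2 abundance depended mainly on TRPC3 current. But TRPC3 stabilises Nox2 chiefly through physical association, and you are adding no agonist beyond what serum supplies, so I would expect this contribution to be small.

The blot has its own assumption, since it works best on soluble proteins that extract completely and run as one band. Nox2 is a glycosylated membrane protein that can smear or aggregate on boiling. Yet you are comparing the same Flag-tagged protein in the same cells, so proportional losses cancel. The mutant would have to move a substantial share into an insoluble or uncounted form to distort the ratio, and there is no particular reason to expect that. Solubilise thoroughly, warm the samples gently and quantify all the Nox2 forms together.

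I would expect the reduction you measure with the mutant, relative to empty vector, to approximate what TRPC6 achieves without conducting ions in this overexpression system, within the precision of three blots. If the mutant and wild type are expressed comparably and lower Nox2 similarly, you can reasonably conclude that TRPC6 conduction is unnecessary for the effect.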